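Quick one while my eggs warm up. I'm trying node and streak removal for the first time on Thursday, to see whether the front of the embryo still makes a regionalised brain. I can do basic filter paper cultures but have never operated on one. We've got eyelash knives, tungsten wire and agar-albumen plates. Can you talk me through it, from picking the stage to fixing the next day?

Aim for HH4, usually 18 to 20 hours at 38°C, with a full-length streak and no head process. Later embryos have already sent axial mesoderm forwards. Set about two dozen eggs, and expect to lose your first few attempts. Borrow a fine soldering iron too, because you'll need to keep the wound closed. Otherwise the neural plate halves can collide and protrude backwards into the gap, putting forebrain behind hindbrain for purely mechanical reasons.

Make your usual cultures, ventral side up, rinse off the yolk and leave a thin film of saline. Photograph each, then use sharpened tungsten to cut along both sides of the streak and just ahead of the node, roughly 100 to 150 µm beyond their edges. Once behind the prospective neural plate, continue diagonally outwards and backwards through the area opaca. Use short strokes through all the layers while sparing the vitelline membrane. Puncturing it is the main beginner's problem, so switch to the eyelash if that keeps happening. Lift out the node, streak and posterior tissue, and clear away yolk and saline.

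Push the sides together with the eyelash. With the iron at about 250°C, burn small spots in the membrane all around the explant, close but without scorching it. Practise the distance on spares. Check that the edges still touch and photograph again, noting anterior.

Culture in a humid box at 38°C for 20 to 24 hours, alongside similarly confined unoperated controls, which should reach about HH9 to HH11. The midline should heal. If wounds rip, mount with less tension.

Fix on the paper in 4% paraformaldehyde overnight at 4°C, then trim them free. Stain for SIX3 or OTX2, EN2 and KROX20 to assess regional order, expecting some to lack KROX20. The node can regenerate, so also check CHRD, both in a few embryos fixed straight after cutting and in every explant at the end, before calling them organiser-free.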